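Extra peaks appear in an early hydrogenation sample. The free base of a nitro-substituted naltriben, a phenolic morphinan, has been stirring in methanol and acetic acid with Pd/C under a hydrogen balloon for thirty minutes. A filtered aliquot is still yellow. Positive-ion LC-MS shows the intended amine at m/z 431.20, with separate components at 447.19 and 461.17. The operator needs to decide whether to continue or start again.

A hasty verdict that the batch is spoiled would mistake unfinished reduction for permanent byproducts. The ion at 461.17 matches the nitro precursor, and the one at 447.19 fits the hydroxylamine intermediate, 16 Da above the amine. The yellow color also fits an incomplete reaction.

Changing the conditions can be warranted when this kind of substrate is hydrogenated in HCl buffer. On limited evidence, that acid can supply chlorine, probably to the phenol ring. The resulting amine would appear at 465.16, with a partner two units higher at one-third the intensity. This flask contains the free base, methanol and acetic acid, so there is no chlorine source and the ordinary reading holds.

Continue the hydrogenation. Refill the balloon, stir vigorously and sample again in about thirty minutes. Both extra peaks should shrink as the amine grows. If conversion stalls, purge with nitrogen before adding fresh wet catalyst, then restore the hydrogen. Stop when both peaks have gone, and filter through Celite without letting the cake dry.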